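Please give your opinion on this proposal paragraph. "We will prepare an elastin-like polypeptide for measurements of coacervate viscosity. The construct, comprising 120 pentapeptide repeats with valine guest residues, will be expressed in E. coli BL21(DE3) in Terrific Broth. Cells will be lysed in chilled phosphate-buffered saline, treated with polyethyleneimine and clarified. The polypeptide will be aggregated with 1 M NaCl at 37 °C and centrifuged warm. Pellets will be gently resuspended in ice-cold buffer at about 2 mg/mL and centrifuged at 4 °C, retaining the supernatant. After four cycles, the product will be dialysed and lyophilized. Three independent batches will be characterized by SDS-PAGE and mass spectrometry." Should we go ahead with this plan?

This purification depends on the polypeptide being soluble during each cold spin and condensed during each warm one. A chain of 120 valine-containing repeats has a mass of roughly 50 kDa and should undergo its transition at roughly 25 to 30 °C in ordinary saline, depending on concentration. Chilled lysis should therefore keep it in the supernatant, while 1 M NaCl at 37 °C should put it comfortably above the transition.

One possible loss is incomplete redissolution, because salt trapped in the pellet lowers the transition temperature. Resuspension at about 2 mg/mL dilutes that salt greatly, however, and ice-cold buffer leaves a wide margin. Material that condenses inside the cells should likewise redissolve on chilling. Polyethyleneimine is unlikely to remove much product, since the repeats are uncharged. Any excess should largely leave with the warm supernatants over four cycles, along with soluble host contaminants.

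Viscosity measurements also require batches that are comparable in salt content and chain length. Residual salt would inflate the weighed mass and shift the phase boundary, but dialysis before lyophilization addresses this. Repetitive genes can yield shortened products, which the gels and mass spectra should reveal. These polypeptides often stain weakly with Coomassie and migrate somewhat slowly against globular markers, so a gel alone could misstate their size. Mass spectrometry supplies an independent measurement that does not rely on those markers, while the gel remains useful for detecting host proteins. Freeze-drying poses little threat because there is no folded structure to lose.

None of these risks appears large enough to justify altering the procedure. The temperatures, salt concentration and dilution suit this sequence, and the characterization covers the likely failures. The preparation is very likely to give suitable material, so go ahead as planned.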